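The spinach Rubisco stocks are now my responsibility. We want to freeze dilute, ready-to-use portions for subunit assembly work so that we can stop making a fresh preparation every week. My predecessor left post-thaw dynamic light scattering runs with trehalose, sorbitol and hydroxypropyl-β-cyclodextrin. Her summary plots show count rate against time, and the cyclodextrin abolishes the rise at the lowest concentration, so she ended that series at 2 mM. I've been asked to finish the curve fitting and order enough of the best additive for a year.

Before ordering anything, I need to know where the Rubisco ends up. These runs all began after the ice had melted. If the protein was already in large clumps, and cyclodextrin only kept them from joining together, the count rate would stop rising with nothing saved. A small dose can be useful for certain proteins, but these plots can't tell me whether ours is one.

1. I'll extend the series well past 2 mM. Cyclodextrin will run from 0.05 to about 100 mM, and trehalose and sorbitol up to about 300 mM. I'll include buffer alone and hold back matched portions unfrozen.

2. I'll put most of my effort into measuring precipitation. After thawing and centrifuging, I'll divide each supernatant's protein absorbance, A, by the never-frozen value, A₀, and plot 1 − A/A₀ against dose. The point where this falls to zero determines what I buy. An additive that looks feeble by count rate could get there first. A gentle spin might flatter the recovery, so I'll use a brief ultracentrifuge run that leaves unfrozen Rubisco in solution.

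3. I'll do the requested fit, v/v₀ = 1/[1 + (L/L₅₀)^h], using initial rate v, additive-free rate v₀, concentration L and steepness h. The midpoint L₅₀ describes inhibition of aggregate growth and may lie far below the protective dose.

4. I'll reopen her raw files and check the first radii. An unchanging peak around a micron would mean the aggregates were there all along. A reassuring number distribution wouldn't count, as small species dominate that view.

5. I'll run sedimentation velocity on the surviving protein, because our work needs the intact oligomer. Calorimetry is worthwhile too, since concentrated cyclodextrin can lower a protein's melting temperature. Carboxylase activity needs its own assay.

There is too little evidence to borrow a dose from another enzyme, so the order can wait for step 2.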